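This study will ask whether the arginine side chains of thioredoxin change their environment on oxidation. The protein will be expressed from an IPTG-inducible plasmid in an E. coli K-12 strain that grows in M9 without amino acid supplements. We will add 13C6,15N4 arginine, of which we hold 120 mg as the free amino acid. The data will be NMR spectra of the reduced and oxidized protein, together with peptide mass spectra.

The working dose will be 100 mg/L. Spreading the stock over several liters would risk spending it all on a barely labeled sample. For ubiquitin in BL21(DE3) in M9, incorporation remains low up to about 40 mg/L and becomes high at 80–120 mg/L. We will treat that as a pattern to check for here.

Is the higher dose certain to work? No. The pattern is not established for this strain or protein, results differ between laboratories, and even successful labeling is incomplete. It is the best starting point, and a pilot will precede production.

First, we will grow duplicate 20 mL cultures at 0, 40, 80 and 120 mg/L in the production medium, consuming about 10 mg. Label will go in at an OD600 of about 0.6, followed after 30 minutes by 1 mM IPTG and three hours of expression. This is a practical schedule that has not been shown to be optimal.

Second, we will digest the protein and compare arginine-containing peptides with those of the zero-dose control. The labeled fraction will be H/(H + L), where H and L are the heavy and light intensities of a peptide with one arginine. The expected separation is about 10 Da, or about 6 Da if the medium supplies 15N. These measurements will identify a usable dose, but will not explain the shape of the curve.

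Third, we will select the lowest dose giving enough label for the NMR comparison. If 120 mg/L falls short, we will test a larger dose, split feeding or an arginine auxotroph. We will not substitute spermidine or ornithine for label, since their benefit is inconsistent and of uncertain size.

Finally, we will set the volume from the remaining stock and accept the lower protein yield. Unless the pilot supports another dose, we will grow 1.1 liters at 100 mg/L and divide the purified protein between the reduced and oxidized samples.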